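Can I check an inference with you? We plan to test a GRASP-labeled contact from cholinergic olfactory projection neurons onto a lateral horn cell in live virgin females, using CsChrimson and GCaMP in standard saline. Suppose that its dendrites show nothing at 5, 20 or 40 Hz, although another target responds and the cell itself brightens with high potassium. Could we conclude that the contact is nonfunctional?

Your controls would verify the sender and the receiver, but leave out everything else acting on the receiver. In an intact network, inhibition can cancel an input's entire visible effect even when both cells are healthy. Your second target may be less inhibited, and potassium depolarizes far more forcefully than a single pathway does. You could thus pass both checks and still reject a working connection. All you could say is that you detected no response in saline.

To go further, test for masking before adding potassium. Apply 150 µM picrotoxin together with 50 µM CGP54626 for 15 minutes, keep them in the bath, and image the same dendrites through the same trains. Repeat with picrotoxin at 300 µM. Because lifting inhibition makes even unconnected cells active, put females lacking the CsChrimson driver through the identical treatment.

A stimulus-locked response found only in the experimental flies would support a functional pathway that was suppressed, without proving it monosynaptic. Report it beside the drug-free result. If the dendrites still show nothing, report the test as inconclusive.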